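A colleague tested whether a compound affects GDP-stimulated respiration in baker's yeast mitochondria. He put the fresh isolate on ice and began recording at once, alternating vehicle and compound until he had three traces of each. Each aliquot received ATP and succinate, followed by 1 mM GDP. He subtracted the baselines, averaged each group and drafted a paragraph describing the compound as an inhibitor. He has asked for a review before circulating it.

The first GDP response from a fresh yeast preparation can be about five times as large as those that follow, which then stay level for hours. Here that first response went into the vehicle group. If a later response is one unit, his vehicle mean could be (5 + 1 + 1)/3 while an inactive compound averages 1. That would read as almost 60% inhibition. Alternation offers no protection, because only one group can go first.

He should plot the increments in run order, show the first separately and see whether any difference remains. This also checks that the pattern, so far known from a single strain and laboratory, applies to his material.

Before claiming inhibition, he should repeat the experiment with an untreated opening trace designated for separate reporting. Beginning 15–30 minutes later, he should run vehicle until two consecutive increments agree within his usual repeatability. He can then interleave the conditions in balanced order and average those runs, provided a closing vehicle trace shows that the level held.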